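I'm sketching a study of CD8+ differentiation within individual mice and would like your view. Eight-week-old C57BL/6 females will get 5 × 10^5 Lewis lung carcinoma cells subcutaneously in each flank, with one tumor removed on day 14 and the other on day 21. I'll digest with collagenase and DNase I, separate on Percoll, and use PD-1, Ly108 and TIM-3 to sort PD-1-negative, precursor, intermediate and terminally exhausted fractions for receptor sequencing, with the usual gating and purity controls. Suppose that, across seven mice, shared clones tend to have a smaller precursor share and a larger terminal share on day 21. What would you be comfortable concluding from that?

Let's draw one clone as two bars, one per day, each divided among our four gates. The receptor sequence identifies the family, and the surface markers describe its members at harvest. Because each fraction is sequenced separately, we weight the clone's read frequency by that fraction's size to obtain its shares.

What else could move those bars? Digestion might reduce Ly108 staining, or Percoll might favor some cells, but both harvests receive the same treatment. We would need a substantial bias specific to day 21, and marker loss alone would not create TIM-3-positive cells, so this is an unlikely explanation.

We might also wonder whether two tumors supply enough extra antigen to drive exhaustion. They could alter its pace, but cells inside either tumor already encounter abundant antigen, and every mouse starts with the same two inocula. Exhaustion driven by continued exposure is also the process we are studying, so this would not make the shift false. It simply belongs to this model, including its tumor growth and surgery.

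Now let's suppose clones did not change in composition over time. Two tumors implanted together and supplied by the same blood should give differences in either direction, with no consistent trend across seven mice. Replacement by unrelated, more exhausted clones would not explain a shift within shared clones either. However, reduced precursor influx or greater accumulation of TIM-3-positive cells could contribute to the same bars, since shares cannot separate conversion from division, death and migration.

We can comfortably conclude that, within individual mice, shared CD8+ clones shift from precursor toward terminally exhausted phenotypes between days 14 and 21. Progressive differentiation is the likeliest reading. We have sampled relatives in two tumors, so we would state this at the clone level, without claiming a conversion rate or an absolute loss of precursors.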